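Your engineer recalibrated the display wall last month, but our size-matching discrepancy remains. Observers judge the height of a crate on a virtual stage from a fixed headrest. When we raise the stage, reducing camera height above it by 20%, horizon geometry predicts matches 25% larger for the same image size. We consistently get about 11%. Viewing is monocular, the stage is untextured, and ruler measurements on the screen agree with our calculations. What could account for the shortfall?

My best bet is that perceived eye level rises with the stage, whereas your prediction fixes it at the geometric horizon. If it follows halfway, subjective eye height falls only 10%, predicting matches 11% larger. Your ruler checks make further calibration unlikely to help.

This is uncertain, so have each observer set a line to their apparent eye level at each stage height, averaging six settings from alternating high and low starts. Measure from the crate's base up to the line and multiply by simulated distance over screen distance. Report crate height relative to both this subjective eye height and the geometric one, and see which ratio tracks the matches.

Other causes may contribute:

1. They may see that the stage has risen. Any visible floor, stage edge or wall reveals the change, and an untextured top provides little competing information. Texture and extend the stage, hide the surrounding floor, add a contact shadow and blank the display between trials.
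2. The screen may anchor distance. Even monocularly, its frame and focus cues pull matches towards the unchanged image size. Darken the room and view through an aperture that hides the edges.
3. Observers may remember the crate's size. Use plain blocks of varied sizes, and keep the comparison off the stage so it isn't rescaled too.

Then try a few observers with a single textured plane extending to an explicit horizon at true eye level, repeating the line settings. Improvement from the scene alone implicates the reference surface or horizon, while improvement from the aperture implicates the screen. If 11% survives, report a geometric cue weight of roughly 0.45 alongside the subjective one.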